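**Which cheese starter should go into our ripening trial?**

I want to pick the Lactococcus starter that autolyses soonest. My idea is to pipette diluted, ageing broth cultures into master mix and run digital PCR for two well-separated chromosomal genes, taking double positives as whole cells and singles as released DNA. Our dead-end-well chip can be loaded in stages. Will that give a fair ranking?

Single positives appear when DNA fragments enter wells separately, whether the cells broke in culture or in your tube. PCR reagents lyse gonococci. If ageing lactococci share that weakness, even swift premixing could exaggerate autolysis.

Load cells in medium, then mix, then oil promptly, which postpones contact no matter which component is harmful. That's a usable gonococcal method, although your premix could prove just as accurate. Try both on equal, replicate aliquots of each starter, checking whether premixing loses doubles or adds singles. Choose your starter from the cells-first runs.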